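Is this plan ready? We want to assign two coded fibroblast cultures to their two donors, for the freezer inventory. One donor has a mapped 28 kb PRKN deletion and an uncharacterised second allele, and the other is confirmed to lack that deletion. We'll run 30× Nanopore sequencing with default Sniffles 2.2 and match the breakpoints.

Nanopore base errors are the usual worry, but they won't obscure a 28 kb gap at this coverage.

You are relying on a filtered list, and fixed filters can drop real cases. Above 50 kb, Sniffles applies a depth test that uneven coverage can make a true deletion fail. It can therefore call one deletion while missing a larger one on the other allele. Genotyping then needs depth plots, which also reveal uncalled gains, and a rerun with `--long-del-coverage 1.5`.

That omission could happen here, but it misleads only when a conclusion depends on the second allele. Yours depends on which culture carries a known marker, itself too small for that filter. Go ahead with the defaults, find the call with the mapped breakpoints, and label the cultures accordingly.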